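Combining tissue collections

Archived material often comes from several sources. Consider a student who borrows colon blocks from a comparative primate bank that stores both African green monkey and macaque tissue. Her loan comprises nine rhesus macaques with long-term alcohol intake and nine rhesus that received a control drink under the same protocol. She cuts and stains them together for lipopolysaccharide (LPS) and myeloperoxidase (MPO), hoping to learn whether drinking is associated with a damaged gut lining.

A direct comparison of stained area will answer her question. What matters is whether the two groups would be expected to look alike in health.

Had one group been green monkeys, they would not. That species can normally hold as much LPS and MPO in its colon as some rhesus with chronic SIV infection, yet have a continuous epithelium and almost no spread to distant nodes. Heavier staining could then reflect species alone. Her loan contains only rhesus, however, and the controls show what the drinking animals would be expected to look like without alcohol.

She should therefore proceed in the standard way. She samples roughly ten fields from each animal at 200×, divides the positive area by the tissue area, and multiplies by 100. After averaging within animals, she has nine values per group for each marker and can estimate the group difference with its confidence interval. If LPS and MPO are both clearly higher with alcohol, she can take the result at face value as a sign of barrier damage.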